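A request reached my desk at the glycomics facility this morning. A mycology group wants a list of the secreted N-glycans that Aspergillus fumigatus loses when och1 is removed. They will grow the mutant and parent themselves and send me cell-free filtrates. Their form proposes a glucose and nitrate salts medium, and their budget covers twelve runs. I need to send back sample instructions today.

Their medium would give me tidy traces, but probably identical ones. Wild-type Och1 products are undetectable in minimal medium and show up in Sabouraud broth, so I must ask for both.

Background is manageable if they use a single lot of each medium and send some uninoculated. I will also request a constitutively complemented mutant, because extra peaks in that strain alone would indicate a capable enzyme going unused. Three strains and a blank in two media take eight runs. My list will contain peaks shared by parent and complement but missing from mutant and blank.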